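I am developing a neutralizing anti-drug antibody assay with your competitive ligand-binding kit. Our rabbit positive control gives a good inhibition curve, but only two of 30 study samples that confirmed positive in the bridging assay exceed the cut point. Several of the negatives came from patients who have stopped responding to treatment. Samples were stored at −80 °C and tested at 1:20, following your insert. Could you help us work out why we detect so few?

The likeliest cause is residual drug in the samples. It ties up neutralizing antibodies, and competitive assays usually tolerate much less drug than bridging assays. A drug-free rabbit control would not reveal this.

I would check the following, in order:

- To test drug tolerance, spike a low level of the control into pooled naive serum with drug at your study concentrations. If inhibition disappears, use trough or washout samples, or add acid dissociation and extraction. A typical start is 300 mM acetic acid for 15 to 30 minutes, neutralization with biotinylated drug, streptavidin bead capture and acid elution. Check control recovery and drug carryover.
- Sensitivity may be insufficient at 1:20, particularly if your two positives have the highest bridging titers. Try 1:5 and 1:10 alongside naive sera.
- The cut point may be too high, or soluble target may be distorting the signal. Compare patients with their own baselines, and derive the cut point from at least 30 predose sera, repeating this after any method change.

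Some negatives may be real, since non-neutralizing antibodies can cause treatment failure by accelerating clearance. If nonresponders with undetectable drug remain negative, a cell-based assay is a useful independent check.

The quickest first step is to compare drug levels, time since dosing and bridging titers across all 30 samples.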